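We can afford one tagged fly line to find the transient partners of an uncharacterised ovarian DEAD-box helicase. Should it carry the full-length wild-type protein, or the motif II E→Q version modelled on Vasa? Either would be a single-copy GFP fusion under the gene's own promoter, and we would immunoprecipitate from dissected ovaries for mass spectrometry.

Overexpression artefacts are the usual fear, but a single copy under its own promoter makes them a minor concern. The larger gamble is carrying a trapping mutation from one enzyme over to its relative. Conserved catalytic residues predict that turnover will stop, but say little about the surfaces that partners recognise afterwards.

Although E→Q traps Vasa complexes, it reduces DDX43's recovery of Argonaute, even while permitting RNA clamping with ATP. That lone example is only grounds for suspicion in your protein, but if yours behaves likewise, your only line would miss partners with nothing to reveal the loss.

Make the wild-type line, and attempt the stall in the extract. Replace magnesium with 1 mM EDTA, add no ATP, bind for an hour at 4°C, and keep EDTA through three washes. This helps Vasa and DDX43 in one insect cell line, so it needs checking in ovaries, and it is unsuitable for metal-dependent assemblies such as ribosomes.

On a silver-stained gel, compare bait-specific bands from EDTA, from 5 mM magnesium acetate, and from magnesium plus ATP or AMP-PNP. Then submit samples both with and without nucleotide, alongside GFP-only controls, because it can secure one partner while dislodging another.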